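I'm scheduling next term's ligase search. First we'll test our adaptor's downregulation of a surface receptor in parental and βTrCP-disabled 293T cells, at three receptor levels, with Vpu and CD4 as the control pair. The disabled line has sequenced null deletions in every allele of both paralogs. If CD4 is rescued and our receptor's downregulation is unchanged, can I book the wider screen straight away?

Rejecting a candidate after failed rescue depends on how it was disabled, because an intervention can stop one activity and leave another. Overexpressed F-box-deleted βTrCP is the worry here: it can restore a control while missing a dependent target, and send people hunting for the wrong ligase.

Although its mechanism is unknown, that false negative involves an interfering construct in cells that still make their own βTrCP. You have no such construct, and neither paralog remains. CD4 rescue would confirm the loss functionally, and continued downregulation would show that your adaptor can act without this ligase.

Run your usual replicates and, if they come out as you describe, book the screen for other ligases.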